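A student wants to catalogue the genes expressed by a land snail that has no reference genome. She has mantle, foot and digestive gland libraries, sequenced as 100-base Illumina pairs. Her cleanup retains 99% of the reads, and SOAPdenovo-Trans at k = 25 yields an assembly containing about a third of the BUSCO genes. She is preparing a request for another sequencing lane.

Blaming depth would be premature, and her catalogue may omit many genes she has already sequenced.

**Question 1. Why might those genes be missing?**

Keeping 99% of reads suggests very light trimming. This suits Trinity and Trans-ABySS, where it tends to add a little completeness. In SOAPdenovo-Trans at k = 25, it can cut BUSCO recovery roughly in half. The suspected, unconfirmed reason is that this assembler's graph suffers more from remaining errors and adapters.

**Question 2. How should she rebuild the catalogue?**

She should pick the assembler and then clean the reads to suit it, starting in either case with Rcorrector on the raw files and keeping uncorrected copies for variant work. The default is Trinity or Trans-ABySS with light trimming.

For SOAPdenovo-Trans, correction alone is insufficient. She should follow it with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. These cut a read where mean quality over four bases falls below 15 and discard reads shorter than 30 bases. Sacrificing about one read in four is acceptable.

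With those reads she should also try k = 21 and multiple k-mers against Trinity, since either may recover as many genes or more. Multiple k-mers sometimes give less contiguous, less accurate transcripts. All three libraries should contribute, both as one pooled assembly and as separate assemblies merged and clustered, with complete and duplicated BUSCO counts deciding between them.

**Question 3. How will she know the cleaning is right?**

The thresholds rest on limited plant evidence, so she should assemble identical snail libraries under both trimming regimes. She then compares BUSCO recovery, complete open reading frames and the proportion of reads that map back. Low values throughout, especially with raised GC content, call for an adapter check and stricter trimming before another lane.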